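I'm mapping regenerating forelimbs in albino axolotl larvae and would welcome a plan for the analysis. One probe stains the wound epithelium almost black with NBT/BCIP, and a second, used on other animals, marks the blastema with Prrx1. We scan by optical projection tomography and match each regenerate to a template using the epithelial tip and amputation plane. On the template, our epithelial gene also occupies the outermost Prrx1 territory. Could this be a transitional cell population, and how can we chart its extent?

Treat that zone as a probable artefact for now. Your stain blocks the autofluorescence of the wound epithelium, so the alignment has lost the surface it depends on. People often assume that this would move the epithelial signal outward and separate the domains, which makes an overlap seem especially convincing. The error goes the other way, carrying signal into the underlying tissue. More animals stained in the same way would only repeat it.

I would work in this order.

1. Inspect the original volumes and cut sections from stained regenerates. If colour stops at the base of the epithelium, the deeper signal came from imaging and mapping.
2. Switch the epithelial probe to a peroxidase-linked antibody with fluorescent tyramide, and drop glutaraldehyde from those samples. This is the most useful change to your maps. For Prrx1, scan several staining depths and keep one that leaves the anatomy complete.
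3. Make the template from an unstained regenerate at the same stage, starting with 4% paraformaldehyde and 0.2% glutaraldehyde as the fixative.
4. Set landmarks on the now visible epithelium, around the amputation plane and at proportional positions between them. Check the thin-plate spline on anatomy before using it on expression.
5. Merge about four or more regenerates per probe by taking each voxel's median.
6. Process a strictly epithelial marker and a strictly mesenchymal one alike. If your zone is about as deep as their overlap, the map cannot resolve it.

The case for fluorescence rests on limited, qualitative evidence from embryonic limbs, so that last control is also your check that it helps in axolotl. Expect some overlap to persist, since warping cannot cleanly divide layers that touch. Your gene could truly be active in both, but a transitional population needs both probes shown in the same cells of one regenerate. Your present scans remain useful for the overall shape of the domains.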